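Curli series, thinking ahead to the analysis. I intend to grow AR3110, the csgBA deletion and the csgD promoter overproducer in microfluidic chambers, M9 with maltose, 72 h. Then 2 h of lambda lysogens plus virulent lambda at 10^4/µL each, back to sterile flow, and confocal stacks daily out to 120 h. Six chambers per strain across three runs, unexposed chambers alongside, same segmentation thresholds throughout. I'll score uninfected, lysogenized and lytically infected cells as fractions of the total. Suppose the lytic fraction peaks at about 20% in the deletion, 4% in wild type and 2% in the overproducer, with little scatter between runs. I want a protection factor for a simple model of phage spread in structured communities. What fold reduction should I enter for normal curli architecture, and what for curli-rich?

The ratios are 20/4 and 20/2, so what matters is whether anything besides curli protection contributes much to them.

One possibility is that the mutations change how susceptible the cells themselves are. To explain the result, the deletion would have to make individual cells several times easier to infect. That is unlikely, because csgBA encodes the fibre subunits, while lambda enters through LamB, which maltose induces in all three strains. The overproducer is less clean, since CsgD also stimulates cellulose production in AR3110. That probably adds to matrix protection rather than creating resistant cells, so its value belongs to a curli-rich matrix as a whole. An adsorption assay on cells grown without curli expression would check receptor function.

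The denominator also deserves a look, because identical thresholds do not cancel differences in biofilm size. If infection stays near the surface, a thicker biofilm has a lower infected fraction. Explaining the main effect this way would need about fivefold more cells per unit of exposed surface, which would be obvious in your stacks and is partly the architecture you want to capture anyway. A twofold difference is more plausible, so the step from 4% to 2% is less secure. Your pre-exposure stacks and unexposed chambers will show this.

Finally, daily images count cells that are in the lytic state at that moment and can miss the true peak. Lysis timing should be similar across strains, so much of this cancels, but the ratio remains a measure of infection burden and cannot be read directly as an adsorption constant.

Enter about 5-fold for normal curli and about 10-fold for curli-rich, with the deletion biofilm set to 1. These are multipliers of 0.2 and 0.1 on peak lytic fraction under this challenge. If your model instead takes a transmission rate, tune that rate to reproduce these peaks.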